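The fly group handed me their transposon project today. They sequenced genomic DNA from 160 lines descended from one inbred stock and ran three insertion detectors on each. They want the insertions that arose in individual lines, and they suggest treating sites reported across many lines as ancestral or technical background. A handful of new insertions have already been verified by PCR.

If I merge the outputs, a detector that fires spuriously at one site across many lines will bury a real new insertion there. I'll therefore keep detector names attached throughout. A line counts as carrying a site only when two detectors agree in that line. Afterward I'll divide carriers by 160 and remove sites far commoner than new insertions plausibly could be. Where one detector alone reports a site widely, I'll discount it and inspect the other two. This is untested here, so I'll check that the verified insertions survive, leaving each one's line out of the tally.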